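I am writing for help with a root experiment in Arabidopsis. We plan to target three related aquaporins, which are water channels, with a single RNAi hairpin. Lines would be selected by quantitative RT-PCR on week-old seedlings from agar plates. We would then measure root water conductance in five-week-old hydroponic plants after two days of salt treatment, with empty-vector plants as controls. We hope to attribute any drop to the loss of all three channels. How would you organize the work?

Build the plan around RNA from the salt-treated, five-week-old roots. Seedling results could mislead you: in the fungus Botrytis cinerea, two of five xylanase genes silenced in tomato-extract culture rise above wild-type levels in tomato leaves. That behavior isn't established for Arabidopsis, but it would leave you studying roots with a channel still expressed.

When you measure conductance, harvest at least three biological replicates per line. Quantify each aquaporin separately against stable reference genes and identically treated controls. Attribute a drop to losing all three only if all three are suppressed there.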